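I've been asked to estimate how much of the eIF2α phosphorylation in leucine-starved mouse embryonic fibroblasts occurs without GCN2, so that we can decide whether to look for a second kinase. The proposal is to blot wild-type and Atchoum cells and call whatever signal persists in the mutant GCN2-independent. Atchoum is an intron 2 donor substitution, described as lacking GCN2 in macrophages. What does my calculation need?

It needs cells without GCN2, and these won't do. Despite the macrophage report, Atchoum fibroblasts contain the protein even when unstimulated, probably because some transcripts remain productive. I can't assume that protein is either active or dead, so leftover phosphorylation wouldn't prove a second kinase. Many splice mutants are effectively null, but I'd trust one only after blotting my own cells for total protein against wild type and a validated null. Here I'll request exon 12 deletion fibroblasts and base the estimate on them, even though the answer may turn out the same.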